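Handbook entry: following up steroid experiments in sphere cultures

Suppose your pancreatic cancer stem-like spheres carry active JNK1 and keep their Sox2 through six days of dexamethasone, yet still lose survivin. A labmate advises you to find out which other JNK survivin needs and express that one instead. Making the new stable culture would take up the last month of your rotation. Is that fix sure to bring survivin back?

No. Survivin depends mainly on JNK2 in these cells, but dexamethasone acts through the phosphatase MKP-1, which could lower survivin through ERK or p38 instead.

1. Transfect JNK1, JNK2 and nontargeting siRNAs separately, because one rescue cannot show which isoform each protein needs.
2. Blot both kinases to confirm depletion, and Sox2 and survivin to compare their requirements. Expect Sox2 to fall mainly with JNK1 loss and survivin with JNK2 loss.
3. With that pattern, make the active JNK2 culture and give it dexamethasone, since this is the first rescue to try.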